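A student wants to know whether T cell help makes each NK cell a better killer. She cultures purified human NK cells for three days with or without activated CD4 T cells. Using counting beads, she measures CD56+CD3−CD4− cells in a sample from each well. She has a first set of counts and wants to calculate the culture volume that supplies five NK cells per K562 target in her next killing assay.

**Question 1. What is the usual calculation, and why does it fail here?**

One normally divides the required NK number by the concentration of CD56+CD3−CD4− cells. However, NK cells can take CD3 from activated T cells and become dim for CD4. CD3 alone may remove between one in twenty and two in five, probably those that made contact. Mixed wells are undercounted, so she would add extra NK cells and could mistake their killing for greater potency.

**Question 2. How should she obtain the counts?**

She should start new cultures with NK cells dyed before mixing. After checking purity, since contaminating T cells also take up dye, she applies 5 µM CFSE for 10–15 minutes at room temperature, quenches and washes thoroughly. She lowers the dose if toxicity or spillover appears and avoids FITC antibodies. One labelled batch supplies both conditions, with unlabelled T-only wells for background and unlabelled NK cells to test dye effects.

She separates conjugates with EDTA and pipetting, then stains for viability, CD56, CD3 and CD4. She counts live singlets above a boundary between unlabelled and labelled cells, confirming CD56 and including CD3-positive and CD4-dim events. The volume needed is five times the target number divided by this concentration.

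**Question 3. How can she check those counts?**

T-only wells should contribute almost nothing. Dyed CD3-positive cells should show single-cell scatter and weak CD4 at most, whereas broad pulses with T cell brightness suggest pairs. A moderate fall in perforin or granzyme B need not signal bad gating, as it can accompany improved killing.

Because the evidence covers few donors, she should measure the fraction f that the conventional gate excludes for each of hers. Her old counts would have delivered 1/(1 − f) times the intended NK number.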